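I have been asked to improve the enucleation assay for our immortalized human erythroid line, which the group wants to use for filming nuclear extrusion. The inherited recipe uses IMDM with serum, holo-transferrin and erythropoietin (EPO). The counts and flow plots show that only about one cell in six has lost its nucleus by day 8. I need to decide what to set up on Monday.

The usual first move is adjusting supplements, but that leaves IMDM's unphysiological salts and nutrients in place. In primary erythroblasts, human plasma-like medium (HPLM) can about double day 8 enucleation and increase cell numbers. That benefit is unproven in immortalized lines, so I must test it. I'll split three independent cultures between both bases, each with 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO. I'll seed equally, feed on days 3 and 6, and compare day 8 viable count × enucleated fraction ÷ cells seeded.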